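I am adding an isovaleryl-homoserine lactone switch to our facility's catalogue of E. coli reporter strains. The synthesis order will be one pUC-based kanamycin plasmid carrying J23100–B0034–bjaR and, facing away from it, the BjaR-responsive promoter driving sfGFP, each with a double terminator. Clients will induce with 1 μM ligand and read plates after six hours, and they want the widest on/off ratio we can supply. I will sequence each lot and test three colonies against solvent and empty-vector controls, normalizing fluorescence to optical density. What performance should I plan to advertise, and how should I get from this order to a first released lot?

The ratio will probably be decided by the off state, since 1 μM ligand should be saturating, so I need to think about what could light up uninduced cells. Read-through from bjaR is unlikely with divergent genes and double terminators. Solvent effects and autofluorescence are covered by my controls. Kanamycin inhibits translation, but should matter little in resistant cells. The ligand can hydrolyse as medium turns alkaline, though six hours at this excess seems tolerable.

The pUC backbone does more than give good DNA yields, because it multiplies both the reporter promoter and an already strong J23100–B0034 cassette. That much BjaR could activate transcription without ligand, as an overabundant LuxR-type regulator can, while adding little to an induced signal that has already plateaued. Stable sfGFP would then accumulate through the overnight culture and carry that background into the assay. The same expression load could slow growth and favour mutants that lose bjaR function. I cannot tell how large the leak will be, but I think it is the main risk.

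My planned checks would reveal it without offering a remedy. Sequencing would confirm the design, and three colonies could agree perfectly on a poor ratio. Simply choosing a very weak promoter is also a gamble, since too little BjaR would sacrifice the on state. A few variants in the same order should cost less than a second round of synthesis.

I will therefore order the original alongside three versions with progressively weaker promoters driving bjaR, such as J23106, J23114 and J23113, leaving everything else unchanged. I will compare them at 1 μM and six hours with my planned controls, and choose the widest reproducible ratio that retains a bright signal and normal growth, reporting a lower bound if the off state is indistinguishable from empty vector. The winner gets banked, sequenced and put through the three-colony lot test. Until then the catalogue carries no fold-induction figure, and afterwards it gets the range measured on that lot.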